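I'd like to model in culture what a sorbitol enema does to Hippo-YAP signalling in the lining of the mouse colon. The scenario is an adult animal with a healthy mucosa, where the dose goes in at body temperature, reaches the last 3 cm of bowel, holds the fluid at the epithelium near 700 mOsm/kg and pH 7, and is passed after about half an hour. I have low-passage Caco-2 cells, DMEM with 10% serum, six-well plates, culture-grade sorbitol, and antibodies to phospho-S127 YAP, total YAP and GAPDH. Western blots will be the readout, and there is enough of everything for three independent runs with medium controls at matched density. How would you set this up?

The state of the cells is likely to matter most. Healthy colon lining is a crowded, polarised sheet, whereas Caco-2 cells at the usual 70% confluence have room to spread and tend to keep YAP active, more like a healing wound. Sorbitol could give a convincing response there that says little about your scenario. A mature monolayer may start with high S127 phosphorylation and leave less room for an increase, but that is the relevant baseline, so I would not thin the cells to get a bigger effect.

Serum is the other likely source of confusion. Cells use up its activating factors between feeds, and fresh serum can dephosphorylate YAP within your half hour. Matched controls would share that disturbance, but you would then be measuring how sorbitol alters a feeding response.

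The dose itself translates well. DMEM with serum is around 330 mOsm/kg, so about 0.36 M sorbitol brings it near 700. The cells will neither consume nor dilute that appreciably in 2 mL. Hours of exposure could bring apoptosis, but thirty minutes is unlikely to, or to change GAPDH abundance. Plastic is also acceptable, since treatment reaches the apical surface as an enema would.

Grow the cells to about two weeks past confluence, with the last feed a day before treatment. On the day, pool their own medium, dissolve sorbitol in half at about 66 mg/mL, and return the sorbitol and control portions to matched wells at 37 °C and the same pH, near 7. After thirty minutes, aspirate and lyse directly in your usual phosphoprotein lysis buffer. Compare phospho-S127 with total YAP across the three runs, using GAPDH for loading. Read a shift as altered phosphorylation at that site, bearing in mind that a flat ratio would not exclude YAP moving into or out of the nucleus.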